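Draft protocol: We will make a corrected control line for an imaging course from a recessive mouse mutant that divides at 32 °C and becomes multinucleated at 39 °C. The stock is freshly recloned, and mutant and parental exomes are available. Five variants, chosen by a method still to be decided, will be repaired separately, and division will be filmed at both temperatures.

Comments: A mixed starting population is the obvious concern, but recloning covers that.

The riskier step is eliminating variants untested, because criteria suited to typical cases remove atypical ones wholesale. On DNA microarrays, strict score thresholds lose real deletions simply because they span few probes. Here, requiring a missense change in an essential gene would lose any protein needed only in the heat, and you could repair five bystanders. Complete loss of such a protein can cause temperature sensitivity, so:

1. Stain DNA, tubulin and actin after a day at each temperature to find the failing stage.
2. Keep homozygous or hemizygous variants absent from the parent, including nonsense, frameshift and canonical splice changes.
3. Rank by relevance to that stage, without penalizing dispensability at 37 °C.
4. Choose good matches among both truncations and missense changes, and confirm cDNA rescue before editing.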